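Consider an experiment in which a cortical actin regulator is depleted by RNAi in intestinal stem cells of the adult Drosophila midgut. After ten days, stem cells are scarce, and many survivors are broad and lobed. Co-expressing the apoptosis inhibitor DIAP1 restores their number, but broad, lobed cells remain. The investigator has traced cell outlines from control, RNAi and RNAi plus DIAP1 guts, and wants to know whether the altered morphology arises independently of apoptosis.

Answering requires a fourth genotype, DIAP1 alone. DIAP1 can itself enlarge these cells, and larger cells tend to be more convoluted whatever their genotype, so the inhibitor could produce both remaining features. Compare area distributions first. Only enlargement exceeding that of DIAP1 alone supports independence from apoptosis, and equal enlargement is inconclusive. Next, plot form factor (4π × area/perimeter²) against area. If they are related, compare genotypes among similarly sized cells, using guts as replicates. Lobing that is undiminished by DIAP1, and exceeds that of equally large DIAP1-only cells, probably has another main cause than apoptosis.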